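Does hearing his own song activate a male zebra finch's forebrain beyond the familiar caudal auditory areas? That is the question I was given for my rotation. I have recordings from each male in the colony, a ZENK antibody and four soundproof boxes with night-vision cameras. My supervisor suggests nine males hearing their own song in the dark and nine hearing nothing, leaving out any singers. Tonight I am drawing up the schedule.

Labeling outside the caudal auditory areas would look like a discovery, but it is also what hopping produces. An excited male can jump around in the dark without singing a note, inducing ZENK in the striatum, nidopallium and mesopallium around his anterior song nuclei. To attribute anything there to hearing, I need listeners that stayed put.

That changes the schedule. Nine must be the number left after screening. I'll film pilot sessions, find the share of males that remain awake, silent and nearly motionless, and divide nine by it. A share of one half means eighteen playback slots. There is little evidence behind that expectation, so my pilot gets the final say, and controls will need spares too.

A labmate will count hops, steps and wing movements from coded clips spanning each session and the hour leading up to it. We'll choose one cutoff from resting controls before any microscopy and enforce it in both groups.

My answer will come from still listeners versus still controls. I'll show the movers separately, state how many there were, and describe labeling found only in them as movement-associated.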